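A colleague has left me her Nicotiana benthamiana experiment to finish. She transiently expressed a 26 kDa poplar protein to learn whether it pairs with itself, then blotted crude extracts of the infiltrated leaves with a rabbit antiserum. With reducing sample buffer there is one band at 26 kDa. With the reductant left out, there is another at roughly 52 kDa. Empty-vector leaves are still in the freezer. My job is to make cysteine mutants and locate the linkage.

The usual move would be to call this a disulfide-linked dimer and start mutating, but that assumes the antiserum is equally specific in both buffers. It may not be. Without reductant, the Rubisco large subunit can attract more nonspecific signal, and twice 26 kDa falls right in its 50–55 kDa range. Rubisco has to be my first suspect.

The empty-vector leaves offer the best test, because they lack the poplar protein. I will run them beside the expressing leaves at equal loading, splitting each extract into reduced and unreduced portions. The unreduced control is the lane that matters, since a blank reduced control would settle nothing. I will then overlay the signal on a total protein stain to compare its position and shape with Rubisco.

If the band persists in empty-vector leaves, it is off-target. If it requires expression, and especially if the monomer weakens as it appears, the mutants become worth making. This background effect has little documentation and its mechanism is unknown, so I will judge our antiserum by those lanes.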